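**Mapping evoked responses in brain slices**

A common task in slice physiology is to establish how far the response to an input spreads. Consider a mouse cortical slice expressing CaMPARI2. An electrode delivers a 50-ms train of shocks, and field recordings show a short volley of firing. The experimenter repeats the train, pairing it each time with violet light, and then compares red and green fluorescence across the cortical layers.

The light should follow the volley after a pause. Convertibility can keep rising after firing stops, so a pulse at 250 ms tends to mark tissue more weakly and less reliably than one at 500-750 ms. Begin with a 250-ms pulse starting 750 ms after train onset. Because this interval derives from fish, and findings differ among laboratories, compare onsets of 250, 500, 750 and 1,000 ms in separate slices. Adopt the one that most strongly and consistently raises the red/green ratio in a preselected layer above that of controls lit just before stimulation.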